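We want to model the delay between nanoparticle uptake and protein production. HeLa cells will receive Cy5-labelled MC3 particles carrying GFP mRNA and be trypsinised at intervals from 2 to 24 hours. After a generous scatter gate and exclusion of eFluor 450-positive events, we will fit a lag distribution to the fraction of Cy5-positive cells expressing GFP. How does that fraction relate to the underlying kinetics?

Start from what gets counted. Early harvests contain membrane-damaged cells with low forward scatter, nearly normal uptake and, at four hours, practically no GFP, perhaps through impaired translation or escape. eFluor 450 misses about half.

Let d be their share of particle-positive cells, and F the expressing fraction among intact ones. At four hours,

observed fraction ≈ F × (1 − d)/(1 − d/2).

At high doses d can approach 0.4, giving 0.75F. This population shrinks after about six hours and expresses weakly by 24, so the bias changes with time and can masquerade as lag. No constant correction removes it.

At every harvest, therefore, back-gate Cy5-positive, GFP-negative "live" events onto scatter, with untreated cells as reference. Stain split, unfixed aliquots with eFluor 450 and with propidium iodide/Annexin V, which labels all the damaged cells. Where colours overlap, use parallel wells given unlabelled particles with non-fluorescent cargo.

Tabulate frequency, uptake and GFP for each scatter population. Make your initial lag fit to stain-negative cells in the main population, and give the damaged cells their own time course.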